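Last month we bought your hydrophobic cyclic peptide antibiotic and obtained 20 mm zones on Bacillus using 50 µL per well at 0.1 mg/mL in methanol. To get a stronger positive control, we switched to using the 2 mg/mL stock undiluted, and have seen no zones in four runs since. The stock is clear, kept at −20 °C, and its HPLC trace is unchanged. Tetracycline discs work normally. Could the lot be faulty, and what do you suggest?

The lot is probably fine, given the unchanged HPLC trace. Most likely the dose is too high: some hydrophobic peptides give their largest zone at a modest dose and none at high loading. Why is uncertain. Aggregation or precipitation is one possibility, so look for a film or white rim in the well.

Go back to 0.1 mg/mL by adding 50 µL of room-temperature, well-mixed stock to 950 µL of methanol. On one plate, compare 50 µL each of 2, 0.5, 0.2, 0.1 and 0.05 mg/mL from that stock, plus methanol alone. Zones returning on dilution would confirm a concentration effect and rule out a dead stock. Use whichever concentration gives the largest zone as your control. For a larger zone still, try two hours of prediffusion at 4 °C.

If the fresh 0.1 mg/mL also fails, repeat with a fresh Bacillus culture and your original medium, or check the MIC in broth, reading every concentration. If it is still inactive, send us the lot number and results.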